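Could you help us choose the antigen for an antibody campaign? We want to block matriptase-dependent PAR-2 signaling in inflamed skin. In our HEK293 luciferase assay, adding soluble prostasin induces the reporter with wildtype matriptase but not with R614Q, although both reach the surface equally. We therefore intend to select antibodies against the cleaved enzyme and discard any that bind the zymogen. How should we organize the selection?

Zymogen-locked matriptase can look inactive with soluble prostasin yet signal about as well as wildtype with coexpressed, membrane-anchored prostasin. Your antibodies could therefore miss a form that signals.

Before choosing the antigen, repeat the comparison by cotransfecting equal amounts of full-length active prostasin, matriptase, HAI-1 and PAR-2 plasmids with your reporters. Include inactive S238A prostasin, and normalize to no-matriptase wells for each prostasin condition. If R614Q signals, keep the zymogen binders and screen for blockade of both forms in this format. The contrast comes from overexpressing cells, so check your leads in keratinocytes.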